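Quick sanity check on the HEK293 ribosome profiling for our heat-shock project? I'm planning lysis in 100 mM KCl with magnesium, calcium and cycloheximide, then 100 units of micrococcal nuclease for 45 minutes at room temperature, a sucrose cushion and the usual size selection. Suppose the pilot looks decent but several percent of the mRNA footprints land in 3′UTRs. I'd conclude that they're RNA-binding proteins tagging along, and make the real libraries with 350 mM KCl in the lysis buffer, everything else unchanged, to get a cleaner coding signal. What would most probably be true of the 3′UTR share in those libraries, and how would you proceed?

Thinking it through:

Several percent of reads in 3′UTRs is plausible with micrococcal nuclease. Binding proteins could contribute, but so could structured or incompletely digested RNA that travels through the cushion with ribosomes. Genuine readthrough is usually too scarce to explain that much, and heat shock cannot explain a change between otherwise matched preparations. The pilot therefore does not identify the source.

Raising KCl to 350 mM should strip some proteins from RNA. Loss of elongating ribosomes is a smaller concern, since they generally tolerate this salt with adequate magnesium and cycloheximide. However, the lysis buffer is also the digestion buffer, and micrococcal nuclease is considerably less active at high ionic strength. The same 100 units for 45 minutes would amount to a weaker digestion.

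That changes what survives each later step. Fewer coding footprints would be trimmed to the selected size, so many would be discarded on the gel as longer fragments. More untranslated RNA would remain attached to ribosomes or in large complexes and reach the pellet. Partly digested 3′UTR would also yield some pieces of footprint length, and size selection cannot tell these from ribosome footprints. Because the 3′UTR share is a ratio, both losing coding fragments and retaining background push it upward, potentially outweighing any benefit from removing proteins.

Most probably, the share would fail to fall and would instead rise, although results on this salt effect differ between labs. Confidence in that direction is moderate, because the outcome depends on how much excess nuclease the pilot had. A rise should not be read as evidence of ribosomes translating 3′UTRs.

The real libraries should keep lysis and digestion at 100 mM KCl, since a decent pilot with this background is usable for coding sequence analysis. If a cleaner signal is essential, first test a split lysate in which the nuclease is stopped with EGTA and the salt is raised only afterward, for the cushion, with magnesium maintained.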